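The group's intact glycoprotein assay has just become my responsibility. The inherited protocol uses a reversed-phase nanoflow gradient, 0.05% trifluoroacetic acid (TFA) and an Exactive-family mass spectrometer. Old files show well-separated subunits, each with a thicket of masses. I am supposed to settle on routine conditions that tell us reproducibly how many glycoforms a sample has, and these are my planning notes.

Before counting anything, I need each glycoform to appear at one mass. With TFA present, part of each population may carry acid molecules and look like something new.

Where should I knock them off? The source seems natural, yet in-source dissociation can run at its 100 V ceiling without denting them. All Ion Fragmentation (AIF) at its 10 eV floor can remove the great majority, possibly because collisions in the nitrogen-filled cell transfer energy more effectively. I shouldn't read the two dials as one scale. AIF comes first.

Could I simply use less TFA? Halving it may brighten the spectrum, but the adducts would stay, as they would in a blend with difluoroacetic acid (DFA). Only a complete swap is worth trying for this purpose.

That gives me four conditions, each injected three times: 0.05% TFA and 0.05% DFA, both with and without AIF. I expect DFA plus AIF to be nearly adduct-free, though the subunits will emerge earlier and might partly merge. Doubling DFA could separate them again while sacrificing weak glycoforms. TFA plus AIF is my fallback.

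For scoring, I'll follow one strong, one intermediate and one weak glycoform. Each intensity will be a sum of nine peaks, the three largest isotopes in the three largest charge states. I'll choose those states per condition, since DFA adds about one charge. Matching sums at offsets of n × 113.993/z for TFA or n × 96.002/z for DFA, covering one to three adducts at charge z, give the adducted signal. I'll log unadducted intensity and adducted divided by unadducted.

The winner must yield the most glycoforms with clean, unoverlapped isotope patterns exceeding 10,000 throughout its triplicate. It must also show no extra 291.095 Da sialic acid loss against its AIF-off partner, since unchanged charging is weak reassurance.

These expectations rest on little evidence, so I'll also test source activation on and off. Whatever wins, the masses will only suggest compositions.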